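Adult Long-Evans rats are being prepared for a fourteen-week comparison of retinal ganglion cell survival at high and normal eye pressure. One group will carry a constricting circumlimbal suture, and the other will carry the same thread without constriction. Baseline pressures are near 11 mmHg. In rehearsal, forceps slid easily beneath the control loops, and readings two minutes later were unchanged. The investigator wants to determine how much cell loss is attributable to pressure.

A final cell count reflects the eye's whole pressure history, whereas a two-minute reading reflects only the initial fit. A loop lying flat appears to tighten with time, often producing sustained hypertension within three to five weeks, even after eye growth ends.

Suppose hypertension removes D cells per eye, and a fraction f of controls suffers that same loss. The expected group difference becomes D − fD = (1 − f)D. If half the controls convert, half the effect disappears.

It follows that f must be kept small. Forceps pass beneath both flat and loose loops, so judge by sight: tie shams very loosely, and redo any without visible gaps above the conjunctiva after the final throw. The necessary clearance is unknown, so copy photographed pilot eyes that stayed normotensive for at least five weeks.

Because slack does not guarantee that f is zero, you must also observe it. Take awake pressures in all groups weekly, at a fixed hour, through week fourteen. Require in advance that at least 80% of each sham's readings fall below 20 mmHg, examine its trend, and report exclusions.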